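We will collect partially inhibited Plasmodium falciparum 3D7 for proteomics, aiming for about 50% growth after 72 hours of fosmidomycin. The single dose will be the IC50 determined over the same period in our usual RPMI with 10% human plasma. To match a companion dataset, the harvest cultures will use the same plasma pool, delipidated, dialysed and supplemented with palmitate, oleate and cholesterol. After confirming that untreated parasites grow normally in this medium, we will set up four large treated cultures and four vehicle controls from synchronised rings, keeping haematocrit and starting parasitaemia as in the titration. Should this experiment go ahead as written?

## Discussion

The dose transfers only if the medium change leaves fosmidomycin sensitivity alone. Altered drug binding is unlikely to matter, because the compound is small, very polar and little bound to plasma. Dialysis should barely change phosphate or glucose, since RPMI supplies most of both. Timing, haematocrit and inoculum are already matched.

That leaves what delipidation removes. Fosmidomycin blocks isoprenoid synthesis, and plasma lipids include isoprenoids that palmitate, oleate and cholesterol do not replace. Parasites can use external prenyl alcohols such as geranylgeraniol, which can temporarily soften the drug's effect. Could traces in 10% plasma be enough to count? At 2% haematocrit and 1% parasitaemia, you have about two million parasites per millilitre. Allowing, as a rough guess, a million prenyl groups each gives a demand of only a few nanomolar. Uptake may well be inefficient, but I cannot dismiss the plasma supply as negligible, particularly when synthesis is only partly blocked.

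Normal untreated growth would not settle this, because those parasites can make their own isoprenoids. Any reliance on salvage would emerge only under the drug. You are also working on the steep part of the response curve: with a Hill slope of two, a twofold fall in IC50 turns 50% growth into 20%. Your proteomes could then mostly reflect arrested or dying parasites.

I regard greater sensitivity in the delipidated medium as plausible rather than certain, but it is too consequential to stake eight large cultures on. Before scaling up, repeat the 72 hour titration in the exact harvest medium, alongside your planned growth check, and use that IC50. The rest of the design can stay.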